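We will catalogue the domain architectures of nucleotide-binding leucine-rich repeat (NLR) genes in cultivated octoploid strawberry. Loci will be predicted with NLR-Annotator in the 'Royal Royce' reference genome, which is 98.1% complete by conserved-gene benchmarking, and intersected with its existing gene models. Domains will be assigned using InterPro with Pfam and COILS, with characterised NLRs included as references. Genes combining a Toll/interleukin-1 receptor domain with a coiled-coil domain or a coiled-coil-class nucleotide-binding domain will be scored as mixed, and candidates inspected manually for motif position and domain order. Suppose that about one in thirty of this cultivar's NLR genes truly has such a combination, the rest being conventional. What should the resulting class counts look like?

Each gene's class follows from the domains in its model, so the counts will track the real architectures as long as the models represent single genes. NLRs often occur in tandem clusters, and a model that joined neighbours, or a misassembled stretch, could create a false mixed gene. The 98.1% completeness score suggests that few genes are missing, but says little about such joins.

To inflate the mixed class, however, an error must unite a Toll/interleukin-1 receptor (TIR) gene with a coiled-coil-class partner. Tandem neighbours are usually close relatives, and the homoeologous copies in an octoploid generally share a class, so most erroneous joins would leave the classification unchanged. A join across classes would also usually be conspicuous, with two nucleotide-binding domains, a second amino-terminal domain after the leucine-rich repeats, or one model spanning two NLR-Annotator loci. Those loci are predicted from genomic sequence independently of the gene models, and our inspection of motif position and domain order is suited to exposing such cases. A seamless false join could occasionally survive, but it is unlikely to happen often enough to rival a class comprising one gene in thirty.

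The counts should therefore show a large conventional majority, about 97%, divided among the TIR, coiled-coil and RPW8 types and their truncated forms, alongside a small but clear mixed class of about 3%. That is roughly 10 mixed genes for every 300 classified, or 30 to 35 if the catalogue reaches 1,000. A few borderline calls may shift the exact number, but we should recover close to one in thirty and report it as a real minority architecture in 'Royal Royce'.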